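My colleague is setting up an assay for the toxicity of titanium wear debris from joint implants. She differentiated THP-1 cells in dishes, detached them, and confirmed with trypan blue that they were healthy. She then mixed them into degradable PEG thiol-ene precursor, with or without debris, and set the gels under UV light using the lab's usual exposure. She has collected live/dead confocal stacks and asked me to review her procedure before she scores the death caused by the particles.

I would examine the debris-free gels first, because the casting step may itself have killed many cells. Once differentiated, THP-1 cells can fare badly in a photopolymerization that leaves their monocyte form healthy. Radicals are the suspected reason, although lifting injury or unsuitable adhesion ligands may contribute. Trypan blue before casting cannot predict this loss, and heavy background death would obscure any effect of titanium.

My main revision is to move the PMA treatment after gelation. She should suspend untreated monocytes at 5 million per mL in precursor containing 2 mM LAP and cure thin 20–40 µL gels for two minutes at 365 nm and 10 mW/cm². The gels then receive 200 nM PMA in complete RPMI for 72 hours, followed by at least two washes. She should score survival on days 1, 3, and 7 and verify CD11b and CD68 against PMA-free gels and dish-grown macrophages.

Laboratories do not all see the same behavior, and particle-loaded gels go beyond the available evidence. She should try both orders in a few gels before committing to a dose series.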